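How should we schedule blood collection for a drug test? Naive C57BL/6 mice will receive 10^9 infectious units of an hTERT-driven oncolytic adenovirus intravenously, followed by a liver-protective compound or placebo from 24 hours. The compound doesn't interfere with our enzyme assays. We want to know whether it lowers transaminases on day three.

Assay interference would be the usual concern, but you have excluded it. You are, though, choosing when to observe damage that can come in separate waves, and one observation misleads if it must speak for them all. After intravenous Δ24 adenovirus, for example, enzymes can rise near 12 hours, probably through capsid-induced death of liver macrophages, or at 48–72 hours with viral gene expression. Reports are mixed, so a safety assessment has to check both locally.

Your question concerns only the later wave. Treatment starts after the early window, and this virus, dose and strain typically give raised transaminases by day three. Take one bleed at 72 hours, including virus-free controls to confirm the rise, and compare ALT and AST between compound and placebo.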